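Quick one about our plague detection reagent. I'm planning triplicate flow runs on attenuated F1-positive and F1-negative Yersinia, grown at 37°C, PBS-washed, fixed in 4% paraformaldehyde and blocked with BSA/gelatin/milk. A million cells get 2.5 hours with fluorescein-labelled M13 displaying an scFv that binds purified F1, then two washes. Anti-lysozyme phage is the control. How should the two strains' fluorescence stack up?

F1 is a polymer of Caf1 subunits that forms an abundant, exposed capsule at 37°C, so each positive cell offers many binding sites, and each bound phage carries many fluoresceins. Paraformaldehyde reacts mainly with lysines, which makes me consider whether fixed cells could give a misleading picture. To do so, it would have to destroy nearly all copies of this epitope or create binding sites for this particular scFv on the negative strain. Neither is likely, since fixation largely preserves protein folds and partial loss would leave plenty of F1. Any general stickiness would also show up with the anti-lysozyme phage.

I'd expect the F1-positive strain to be clearly brighter in all three runs, with its histogram shifted well to the right, though possibly broad because capsule amounts vary between cells. The F1-negative strain should sit near background, as should both strains with anti-lysozyme phage. Compare median fluorescence against each strain's own control, and read that pattern as specific recognition of F1 on the cell surface.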